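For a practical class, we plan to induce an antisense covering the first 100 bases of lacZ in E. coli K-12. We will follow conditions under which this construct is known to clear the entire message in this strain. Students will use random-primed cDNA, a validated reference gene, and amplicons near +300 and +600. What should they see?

Uneven RNA yields are the usual classroom worry, but your reference gene corrects for those. Both assays do rest on one assumption, and a shared error survives any amount of agreement. Different methods of building bacterial family trees can likewise all pick the wrong genus from one faulty alignment.

Here the assumption is that downstream RNA disappears with the targeted site. It can instead persist, probably after cleavage, and hide knockdown. Results vary between laboratories, so an uncharacterised construct merits a check with primers straddling the antisense boundary. But that false negative needs a surviving tail, and your construct removes the whole message under these conditions.

Use your primers as planned. Students should see both normalised signals fall on induction, by roughly similar amounts.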